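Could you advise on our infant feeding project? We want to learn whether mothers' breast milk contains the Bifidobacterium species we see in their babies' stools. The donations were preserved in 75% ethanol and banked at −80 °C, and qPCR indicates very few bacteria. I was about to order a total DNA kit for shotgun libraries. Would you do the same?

I would try HostZERO first, since human DNA will probably swamp a total extract. Selective host lysis can remain effective after ethanol preservation. Centrifuge 4 mL at 16,000 × g, discard the liquid completely, take up the pellet in 200 µL of PBS, and finish depletion before breaking the bacteria with beads.

Evidence is limited and may not transfer to Bifidobacterium in human milk. Spike some spare milk, preserve it, and sequence it with and without depletion beside unspiked controls. Adopt depletion if the target's share increases and stands well above background. Include kit blanks, because reagents can create apparent enrichment, notably of Pseudomonadaceae.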